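Can the preparation of a sample supply the very thing an experiment withholds? Virologists open non-replicating HIV particles with a pore-forming peptide to test whether DNA synthesis needs IP6, a molecule that stabilizes the core. At low peptide doses, synthesis proceeds without added IP6, possibly because leftover membrane holds the core together. The requirement looks smaller than it is.

The broader risk is that a step meant only to make a measurement possible also leaves another means of producing the result.

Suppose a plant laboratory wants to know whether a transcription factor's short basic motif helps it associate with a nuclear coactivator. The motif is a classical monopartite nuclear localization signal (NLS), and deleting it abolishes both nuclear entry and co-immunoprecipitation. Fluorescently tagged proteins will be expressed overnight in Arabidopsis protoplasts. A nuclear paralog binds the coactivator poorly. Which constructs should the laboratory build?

Here too an enabling step is needed, since the protein must reach the nucleus. The customary fix, adding a viral NLS to the deletion, brings in a fresh basic patch. As membrane may cover for IP6, that patch may cover for the motif in binding, and a contributor would be dismissed as a mere address label. The warning comes from one protein pair, so for this factor it is a suspicion.

Still, rescue cannot establish an import-only role, however distant the added signal. And whereas virologists can adjust a dose, this laboratory needs a particular fact about import: the receptor, importin, depends least on the third residue of the signal's four-residue core.

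Build two mutants at that position, with no extra NLS. Give one alanine and the other the third residue of the paralog's signal, if it differs. Image both, and compare their co-immunoprecipitation with wild type and the deletion. Continued association would leave the question open, while its loss in a mutant that stays nuclear would point to a role beyond import.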